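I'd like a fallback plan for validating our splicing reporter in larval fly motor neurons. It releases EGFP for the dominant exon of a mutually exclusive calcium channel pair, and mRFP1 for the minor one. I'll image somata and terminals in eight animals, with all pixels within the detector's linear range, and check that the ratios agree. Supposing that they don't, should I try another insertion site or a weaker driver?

Saturation in the bright somata would be the first suspect, but staying in the linear range excludes it.

Your validation treats agreement between two locations as proof that a tool works. Such a test rejects good tools whenever the locations really differ, and sharing a supply doesn't oblige them to match.

In these neurons, terminals tend to favor the dominant exon more than somata do, so I'd expect yours to look greener. The cause hasn't been identified, and the evidence is limited to one gene. You might discard sound lines for months while seeking a uniformity that released fluorophores don't guarantee.

Try exchanging the colors first, so that the dominant exon makes mRFP1. Image both lines with the same settings. If terminals now look redder than somata, the shift has followed the exon. If they remain greener, suspect a color artifact. Vary the background estimate and try sparser expression too, since stray light could fool both constructs alike. Then calibrate somata and terminals individually, taking the geometric mean of the two lines' minor/dominant signals in each, and keep all later comparisons within a compartment.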